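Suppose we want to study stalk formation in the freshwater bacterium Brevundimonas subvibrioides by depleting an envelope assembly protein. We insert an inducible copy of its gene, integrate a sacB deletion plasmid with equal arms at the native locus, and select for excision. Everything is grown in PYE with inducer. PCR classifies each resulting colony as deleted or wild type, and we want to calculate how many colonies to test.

The usual calculation assumes that half the colonies carry the deletion, but this counts crossovers, whereas PCR samples only survivors.

Start with equal numbers of both excision products. Let s be the chance that a new deletion cell forms a colony, relative to a wild-type cell. The deletion frequency is then f = s/(1+s), and n independent colonies contain no deletion with probability (1−f)^n.

For a 95% chance of success, n = ln(0.05)/ln(1−f). If s = 1, five colonies suffice. If s = 0.01, we need about 300. Raising s therefore matters much more than raising n.

The medium can affect recovery. Caulobacter OpgH depletion strains need to be constructed in M2G with inducer, although they later grow normally in induced PYE. Growth of a finished strain thus cannot tell us s. PYE's low osmolarity is the suspected cause, but this is unproven, and Brevundimonas may differ.

To check, run every construction step in both PYE and a defined medium that supports the parent, always with inducer. Test 24 colonies from each. No hits implies f below about 12%, so reconsider medium and complementation before picking more.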